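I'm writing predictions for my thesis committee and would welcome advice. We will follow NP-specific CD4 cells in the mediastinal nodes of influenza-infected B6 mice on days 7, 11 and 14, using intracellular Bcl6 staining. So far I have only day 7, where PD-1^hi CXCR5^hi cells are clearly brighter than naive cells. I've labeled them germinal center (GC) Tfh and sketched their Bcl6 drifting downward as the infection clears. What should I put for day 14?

Predict a large increase within that gate. GCs usually begin after day 7 and peak near day 14. Your current cells probably have the intermediate Bcl6 that dendritic cell priming induces, with the top level still to come through interaction with B cells. Memory precursors should hardly pull the average down, since they mostly occupy the lower gates.

Start by comparing your day 7 cells with their intermediate PD-1+ CXCR5+ neighbors, because both will outshine naive cells. Subtract the naive Bcl6 mean fluorescence from each, then divide the high-gate value by the intermediate value. I would expect about 1 now and considerably more at day 14. Keep gates and staining constant, and present raw intensities too.

At every harvest, count GC B cells and look for GL7+ IgD-negative regions in sections. Reserve the name GC-Tfh for cells with clearly more than intermediate Bcl6 at times when GCs are demonstrable.

Tell the committee that the evidence across labs is mixed, and run a small pilot to check the direction and fold change before promising a number.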